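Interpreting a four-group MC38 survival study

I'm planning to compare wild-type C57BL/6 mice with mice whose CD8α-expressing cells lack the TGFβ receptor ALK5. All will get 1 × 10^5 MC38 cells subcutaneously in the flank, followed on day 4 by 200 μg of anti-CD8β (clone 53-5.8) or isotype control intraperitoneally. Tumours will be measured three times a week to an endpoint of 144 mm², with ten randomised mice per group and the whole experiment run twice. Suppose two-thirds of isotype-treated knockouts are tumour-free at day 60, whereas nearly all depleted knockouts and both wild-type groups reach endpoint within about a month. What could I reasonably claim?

You could claim that deleting ALK5 in CD8α-expressing cells lets most mice reject or durably control this MC38 challenge, and that the protection requires CD8αβ T cells.

The isotype groups establish the genotype effect: two-thirds of knockouts are tumour-free at day 60, while wild-type mice reach endpoint in about a month. Losing that advantage with anti-CD8β identifies the cells it depends on. Similar outcomes in the two wild-type groups suggest that their CD8 T cells achieve little lasting control, which fits with restraint by TGFβ.

One might wonder whether the antibody also removes CD8α-positive dendritic cells, since losing cross-presentation could abolish rejection too. For that to happen, they would have to carry its target. These dendritic cells express CD8αα homodimers, whereas 53-5.8 binds the β chain, so it depletes conventional CD8 T cells and spares them. That concern belongs to anti-CD8α antibodies and doesn't alter your interpretation.

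The isotype controls for the injection and antibody load, and a difference of roughly thirteen tumour-free mice out of twenty versus almost none, seen across two runs, is far beyond plausible chance. Show Kaplan–Meier curves with log-rank comparisons stratified by experiment, alongside the tumour-free counts. A suitable sentence would be: “Loss of ALK5 in CD8α-expressing cells promotes CD8 T cell-dependent rejection of MC38 tumours.”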